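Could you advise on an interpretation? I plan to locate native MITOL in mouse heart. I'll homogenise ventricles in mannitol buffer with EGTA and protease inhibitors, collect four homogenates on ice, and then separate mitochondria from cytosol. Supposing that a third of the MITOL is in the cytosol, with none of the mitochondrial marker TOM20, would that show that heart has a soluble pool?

I'd think about the stretch when everything sits together, chilled but still able to react. Cold only slows chemistry, so a measurement can record what happened during storage. Concentrated oxygen-bound haemoglobin dialysed overnight in the cold without reductant can stop binding a real partner, probably through oxidative damage of its own making.

Your homogenate contains p97, an enzyme that pulls proteins from membranes. In HeLa preparations, overexpressed, tagged MITOL can turn up in the cytosol despite four membrane spans, probably through p97 acting after lysis. TOM20 can stay behind, so its absence wouldn't protect you from reporting a false pool. For native heart protein this is only a suspicion, but it needs testing.

Divide each heart before homogenising. Give one half buffer containing the p97 inhibitor NMS-873, starting at 10 µM, and the other vehicle. Clear nuclei at once, then spin at 3,000 × g and 100,000 × g. A smaller soluble share with inhibitor would suggest an artefact. Its independent benefit isn't established, so if nothing changes, titrate it and compare fresh with held homogenate. Claim a soluble pool only if imaging of intact heart cells agrees.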